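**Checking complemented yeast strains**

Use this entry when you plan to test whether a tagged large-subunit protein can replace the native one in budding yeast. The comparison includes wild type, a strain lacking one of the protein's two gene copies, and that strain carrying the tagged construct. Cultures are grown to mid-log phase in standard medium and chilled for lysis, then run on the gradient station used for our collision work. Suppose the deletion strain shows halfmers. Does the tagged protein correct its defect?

Score the halfmers directly. Their persistence without ZNF598 is a concern when judging that protein's activity in anisomycin-treated human cells. These cultures receive no collision-inducing treatment, and the test concerns 60S production, for which halfmers are a valid readout.

1. Harvest all three strains at the same density and chill them quickly, because starvation during handling causes polysome runoff.
2. Lyse in cold buffer containing magnesium and cycloheximide, so that ribosomes stay assembled on their mRNAs.
3. Load equal A260 units on matching 10–50% sucrose gradients and spin them together, so that peak positions and resolution are comparable.
4. Divide each halfmer shoulder's area by that of its parent peak, using fixed boundaries. The shoulders report mRNAs carrying an unpaired 40S.
5. Measure the free 60S to 40S ratio, because its recovery supports restored large-subunit supply.
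6. Repeat with three independent transformants, since expression of the construct can vary.

Accept the construct as correcting the 60S shortage if the halfmers and subunit ratio return to wild-type levels. If excess halfmers remain, record the rescue as incomplete and check expression or move the tag.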